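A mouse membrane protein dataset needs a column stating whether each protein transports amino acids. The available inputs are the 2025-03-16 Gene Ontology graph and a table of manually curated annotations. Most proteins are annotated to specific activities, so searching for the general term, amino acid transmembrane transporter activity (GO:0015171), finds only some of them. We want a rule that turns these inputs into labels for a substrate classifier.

First read the definition of every descendant term that contributes proteins, and ask whether it requires an amino acid to cross the membrane. The need for this follows from how a label arises.

A curator links protein p to term t. Separately, the ontology links t to the root r through is_a statements. The conclusion that p performs r depends on the annotation and on every link along that path. Evidence codes cover only the annotation, so one wrong link can mislabel a whole well-curated family.

In this release, glutamate-gated ion channels (GO:0004970) descend from r, although they conduct inorganic ions and glutamate only opens them.

Let D(t) contain t and its is_a descendants, and let F be the misplaced terms, found by tracing ill-fitting definitions back towards r. Descendants inherit the error, so the allowed set is:

A = D(r) − ⋃ D(f), with the union taken over all f in F.

Label p positive when at least one of its direct annotations lies in A. This preserves proteins with independent, valid support. Avoid previously propagated annotations, which may already attach the channels to r.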